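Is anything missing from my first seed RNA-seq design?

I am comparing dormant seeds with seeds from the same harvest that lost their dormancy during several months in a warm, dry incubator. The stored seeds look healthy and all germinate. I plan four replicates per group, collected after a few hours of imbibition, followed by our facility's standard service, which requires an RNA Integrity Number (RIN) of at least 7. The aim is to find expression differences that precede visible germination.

Allow for the stored group failing that requirement as a block. Seeds can germinate perfectly after warm afterripening yet yield RNA about two RIN units poorer, say 6 to 7 against 8 to 9, even once rehydrated. The evidence for that size is narrow, so run a trial extraction of each group.

Before committing your seeds, arrange for samples around 6 to be accepted, and choose one library protocol that copes with them for all samples. Process the groups side by side. When only the stored replicates are lower, and consistently so, treat that as part of the treatment. Look for a technical fault if dormant samples also suffer, scores are erratic or they sit well under 6.

Then add a several-day incubation at a temperature that prevents germination. RIN will be confounded with dormancy, so a statistical correction may discard real biology. With two low-RIN groups, you can check whether both diverge in clustering. If only the briefly imbibed one does, while gene detection and the dominant transcripts barely change, that argues against degradation as the main cause.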